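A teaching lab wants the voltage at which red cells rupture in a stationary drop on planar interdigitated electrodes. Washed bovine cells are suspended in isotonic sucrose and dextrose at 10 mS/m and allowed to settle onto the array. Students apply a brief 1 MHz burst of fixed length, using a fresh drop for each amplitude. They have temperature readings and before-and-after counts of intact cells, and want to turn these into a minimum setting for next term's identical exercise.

Survival depends on the local field, and hence on where cells move. The dielectrophoretic force is proportional to Re(K)∇|E|², where K measures cell polarisability relative to the medium. In saline at 1 MHz, Re(K) is negative, so resting cells shelter at electrode centres and testing requires flow. At 10 mS/m, it is positive, drawing cells toward the strong-field edges.

The stationary counts therefore serve. Calculate the lysed fraction as 1 − (intact after)/(intact before), exclude drops approaching 50 °C, and choose the lowest amplitude that consistently gives one.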